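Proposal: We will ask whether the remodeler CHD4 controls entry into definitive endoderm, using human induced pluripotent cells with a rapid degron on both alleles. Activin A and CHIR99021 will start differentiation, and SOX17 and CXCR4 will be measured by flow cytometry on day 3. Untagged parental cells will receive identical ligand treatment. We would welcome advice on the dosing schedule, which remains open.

Review: Most readers will ask about off-target effects of the ligand, but the treated parental cells cover that. My concern is that the process being tested begins immediately on stimulation. In such experiments, destroying a regulator quickly may not abolish its influence quickly enough, since the final molecules can still act and the chromatin may be slow to change.

If ligand arrives together with Activin, cells could head for endoderm before they feel the loss of CHD4. Normal SOX17 would then be misread as evidence that CHD4 has no role. This is only a suspicion for your system, but in neural induction, degrading BRG1 with ACBI1 diverts cells to crest if begun 24 hours early, and fails to if begun with the cue.

Please make the primary comparison ligand against vehicle from day −1 through day 3. At induction, document CHD4 loss and check OCT4 and NANOG, since pretreatment might disturb pluripotency. Add one set of wells starting on days 0, 1 and 2, all treated to the end. In a separate set, start on day −1 and wash out on days 0, 1 and 2, verifying that CHD4 recovers. The first set should reveal how early depletion must begin, and the second how long it must last.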